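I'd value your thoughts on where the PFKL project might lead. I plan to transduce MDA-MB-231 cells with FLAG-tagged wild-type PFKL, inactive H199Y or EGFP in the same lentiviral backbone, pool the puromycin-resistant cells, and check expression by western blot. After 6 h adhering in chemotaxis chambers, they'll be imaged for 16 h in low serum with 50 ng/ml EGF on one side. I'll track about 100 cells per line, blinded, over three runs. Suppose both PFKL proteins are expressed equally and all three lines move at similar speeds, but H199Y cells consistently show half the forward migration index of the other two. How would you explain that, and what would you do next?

What stands out is that H199Y has an effect in cells that still have their own PFKL. The enzyme is a tetramer that also forms filaments, so I'd suspect a dominant negative, with inactive subunits joining and compromising endogenous complexes. Half the forward migration index at normal speed means the cells move well but steer poorly.

Could transduction or puromycin selection have done that? All three lines went through both, pooling averages out insertion sites, and equally expressed wild-type PFKL behaves like EGFP. I'd attribute the defect to the mutant.

My working model is that PFKL activity supports chemotaxis, perhaps by supplying ATP near the leading edge. I'd first check persistence in your existing tracks, and compare it in uniform EGF, to separate holding a course from sensing the gradient. Next I'd deplete endogenous PFKL and rescue with each construct, expecting only wild type to restore steering. Co-immunoprecipitation and lactate output would test the dominant negative idea, while imaging PFKL in lamellipodia would begin to address whether its location matters.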